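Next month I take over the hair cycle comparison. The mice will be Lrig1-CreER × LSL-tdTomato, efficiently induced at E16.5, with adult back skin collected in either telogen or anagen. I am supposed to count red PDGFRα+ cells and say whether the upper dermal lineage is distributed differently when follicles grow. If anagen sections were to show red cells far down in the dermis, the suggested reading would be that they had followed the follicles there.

I should expect deep red cells at both stages. With efficient induction, adult back skin carries this label in the dermal sheath, in reticular fibroblasts and in the odd Sca1+ cell of the fat layer. Finding them in anagen won't show that anything moved, and telogen reticular dermis can't be my zero.

What the design lacks is never-induced animals of the same genotype and age. I want about three for each stage. Lrig1 is expressed by few fibroblasts in telogen but almost half in anagen, so some recombination might happen after birth without tamoxifen.

I also need to draw boundaries carefully. Anagen follicles run deep, and their labelled sheaths could inflate my reticular count unless I tally them apart. CD26 won't define the papillary layer for me, because most telogen fibroblasts have it.

Every mouse gets a value for every compartment: double-positive cells over total PDGFRα+ cells. I will book the two control groups now, subtract each stage's own background, and compare telogen with anagen on what remains.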